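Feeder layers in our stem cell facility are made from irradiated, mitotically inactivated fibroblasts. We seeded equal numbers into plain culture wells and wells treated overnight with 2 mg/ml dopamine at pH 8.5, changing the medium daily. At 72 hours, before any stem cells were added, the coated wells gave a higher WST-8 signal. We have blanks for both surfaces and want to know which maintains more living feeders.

These feeders cannot divide. In general, signal = activity per cell × cells retained × fold expansion. With proliferating cells, contact with polydopamine can raise retention but reduce expansion, turning an early lead into a deficit over 24–72 hours. Not all labs find this, so check it by counting whenever you use dividing cells.

Here, expansion equals one on both surfaces, leaving no division to slow. With similar activity per cell, the signal ratio reduces to the ratio of retained living cells. Subtract each surface's blank, divide coated by plain, and read the higher value as more feeders, as usual.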